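A dental researcher would naturally assume that a richer mineral solution will show sooner whether a peptide coating regrows enamel. Instead, it can cover coated and bare surfaces alike with disordered deposits, probably because mineral precipitates spontaneously. Slower growth in artificial saliva lets a good coating produce aligned crystals.

Microbiologists meet something similar when donor bacteria deliver gene-editing DNA by mating. Extra donors ought to reach more recipients, but standard vectors lack the gene that limits repeated mating. Recipients are engaged again and again and can die, leaving fewer edited cells.

The mechanisms differ, but in both cases a generous supply brings a harm that outgrows its benefit. Keep that in mind when sending our facility a request like this one.

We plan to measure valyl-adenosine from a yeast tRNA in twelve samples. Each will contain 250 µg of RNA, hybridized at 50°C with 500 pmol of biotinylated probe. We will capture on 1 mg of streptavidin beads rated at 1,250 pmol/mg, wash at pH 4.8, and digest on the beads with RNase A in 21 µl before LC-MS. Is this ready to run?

We compare each supply with its task, and here there are 1,250 pmol of binding sites for 500 pmol of probe. Like the mineral and the donors, beads help only up to a point. Your counterpart of sound enamel or living edited cells is released valyl-adenosine, and poor release would make the tRNA seem poorly charged.

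Surplus beads in a digest this small can cost roughly 60% of the signal, probably because digestion becomes less efficient. Before booking, recalculate the mass as 1.25 × probe ÷ rated capacity, which gives 0.5 mg. Bead types may differ, so split one RNA preparation across 0.25, 0.5 and 1 mg in triplicate. Adopt the lowest mass with nearly full signal for all twelve samples, and raise the RNA input if peaks remain weak.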